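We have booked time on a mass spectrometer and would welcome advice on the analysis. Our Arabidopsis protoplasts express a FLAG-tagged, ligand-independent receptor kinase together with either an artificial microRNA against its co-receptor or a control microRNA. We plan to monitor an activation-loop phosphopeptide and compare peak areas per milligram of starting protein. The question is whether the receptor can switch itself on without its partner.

Your denominator is total protein, which says nothing about how much receptor each sample contains. A co-receptor can support its partner's accumulation, so knockdown might shrink the peak with no change in the fraction phosphorylated. An abundant kinase-dead receptor would be no reassurance, because that mutant still has its partner.

Immunoprecipitate from equal protein inputs and add several receptor peptides that carry no modifications to your target list. Use their summed area to track abundance, then divide the phosphopeptide area by that sum, scaling the control to 100%. Evidence for receptor loss comes from overexpressed SOBIR1 in one host, so check the direction in your cells.

If abundance drops, the knockdown is confounded and the phosphopeptide may become unquantifiable. Prepare cells without the microRNA, adding a neutral plasmid, normal co-receptor or a dominant-negative version, such as untagged D416N for BAK1. Titrate the DNA to equalise receptor levels, and run kinase-dead receptor as a baseline. Reduced normalised phosphorylation and downstream output relative to normal co-receptor would indicate dependence, without revealing which kinase acts first.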